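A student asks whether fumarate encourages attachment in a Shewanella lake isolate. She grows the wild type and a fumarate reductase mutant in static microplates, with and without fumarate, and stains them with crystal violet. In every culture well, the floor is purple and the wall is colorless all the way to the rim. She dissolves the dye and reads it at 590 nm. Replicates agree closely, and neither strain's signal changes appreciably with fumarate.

**What is the standard readout, and when does it mislead?** Whole-well extraction pools all attached dye. A heavy air–liquid ring, which an empty plasmid can promote, may then obscure a respiratory response on the floor.

**Does that concern apply to her wells?** It does not. The walls are unstained, so her totals already measure the floor film.

**How should she proceed?** She should subtract blanks, divide treated by untreated readings for each strain, and report confidence intervals. The straightforward reading holds: fumarate did not detectably increase biofilm under these conditions.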